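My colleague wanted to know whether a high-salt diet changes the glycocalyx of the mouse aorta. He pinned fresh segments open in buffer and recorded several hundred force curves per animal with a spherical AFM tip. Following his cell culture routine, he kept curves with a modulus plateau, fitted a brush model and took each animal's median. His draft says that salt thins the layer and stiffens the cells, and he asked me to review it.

Both conclusions could come from lost coverage alone. Excised endothelium is a mosaic of covered and bare sites. Bare cells often stiffen with depth, and the model mistakes this for a short brush on a stiff cell. More bare sites therefore lower the median length and raise the median modulus, even if the remaining coat is unchanged. The curves need classifying before interpretation.

1. Restore the curves without a plateau, since that filter can remove bare sites. For further recordings, use randomly placed grids, a 4.5 µm diameter probe, 3 µm spacing and a 0.5 nN maximum load.

2. Fit F = (16/9)E√R δ^(3/2), with probe radius R and indentation δ, near contact for a shallow modulus and near maximum load for a deep one.

3. From the deep fit's contact position Z₀, compute h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the sample. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 for provisional length L and grafting density N.

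4. Fit a two-component Gaussian mixture to log deep modulus and log L across hundreds of curves, taking the best of many random starts. Give each curve its most probable label. The long, soft component is covered.

5. Retain L, N and the deep modulus at covered sites. At bare sites, throw away L and N and use the shallow modulus.

6. Report each animal's covered fraction, covered-site length and both cell moduli, averaging lengths and moduli logarithmically. Add effective coverage, the covered fraction times the mean NL of covered sites.

Because the algorithm always finds two clusters, he should verify that they are distinct, that labels form patches, and that covered sites have shallow moduli around 0.1–0.5 kPa. Partial hyaluronidase digestion should enlarge the bare cluster while leaving both centers similar. Validation is limited and does not include staining, so his draft should define "bare" as having no mechanically detectable brush.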